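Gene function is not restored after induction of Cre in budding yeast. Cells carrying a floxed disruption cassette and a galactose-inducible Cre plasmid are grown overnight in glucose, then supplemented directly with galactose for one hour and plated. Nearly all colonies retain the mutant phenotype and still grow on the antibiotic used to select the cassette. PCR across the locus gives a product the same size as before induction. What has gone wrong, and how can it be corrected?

Cre was almost certainly never induced. Glucose represses the GAL promoter even when galactose is present, and one hour is too short for glucose-grown cells to adapt. The retained resistance and unchanged PCR product both show that the cassette is still there.

1. Grow the cells overnight in 2% raffinose, maintaining selection for the Cre plasmid and omitting the cassette antibiotic.
2. Wash and resuspend at an OD600 of about 0.3 in medium with 2% galactose and no glucose. Induce for 4 to 6 hours, or overnight if you must start from washed glucose-grown cells.
3. Plate for single colonies on YPD, then replica plate onto the antibiotic.
4. Restreak sensitive colonies and confirm the shorter PCR product.
5. Grow without selection and screen for loss of the Cre plasmid.

If excision still fails, check that the strain grows on galactose and that the loxP sites are intact and in the same orientation. An estradiol-inducible or constitutive Cre bypasses a Gal defect.

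Check the construct before repeating this, because excision can only restore a gene that was interrupted. If the cassette replaced coding sequence, you will get an unmarked deletion, and even a simple insertion leaves a 34 bp loxP site that can disrupt the reading frame. In either case, repair the locus with wild-type DNA or complement from a plasmid.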